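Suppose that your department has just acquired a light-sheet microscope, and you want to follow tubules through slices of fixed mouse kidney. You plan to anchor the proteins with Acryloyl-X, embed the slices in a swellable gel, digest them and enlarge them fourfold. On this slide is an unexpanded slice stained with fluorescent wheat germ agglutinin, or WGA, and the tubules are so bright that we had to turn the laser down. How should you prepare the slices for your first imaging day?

Use biotinylated WGA from the beginning, transfer its pattern to acrylamide-modified streptavidin, and reveal that with a biotin-coupled fluorophore. The reason is that Acryloyl-X tethers proteins through their amines, and this lectin offers few lysines. Much of the glow on this slide would apparently end up in your wash buffer, and no microscope can recover it.

You might divide the brightness by 64 to allow for swelling. But the real multiplier is R/E³, the fraction retained over the cube of the linear expansion, so your estimate would be too high by 1/R. Antibodies keep roughly half their signal, which tells you nothing about R for WGA.

Here is the bench sequence, with amounts that you should expect to adjust. First, permeabilize mildly, apply 5–20 µg/mL biotinylated WGA overnight or longer, and rinse thoroughly. Second, apply 10–20 µg/mL of the modified streptavidin overnight and rinse again. Remember this step above all, and do it before casting the gel. Its acrylamide groups become part of the network, so the lectin is then dispensable. Allow no free biotin to occupy it. Third, treat with Acryloyl-X, polymerize and digest. Fourth, clear out the protease, add roughly 1 µM biotin-coupled dye overnight, rinse and expand. Arriving last protects the dye from the polymerization chemistry.

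Laboratories disagree about how well this works, and the loss is described only qualitatively, so run a pilot. Include a slice without WGA, since kidney is rich in endogenous biotin. Include a directly labeled slice too, and obtain R from the after-to-before ratio of summed, background-subtracted fluorescence in one anatomical volume at identical settings.

Finally, choose exposures on the expanded pilot and look through its depth. Staining may reach only tens of micrometers inward, in which case you should cut thinner or incubate longer. For uniform dimness, try briefer digestion. Even good gels will be labeled somewhat less densely than this slide.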